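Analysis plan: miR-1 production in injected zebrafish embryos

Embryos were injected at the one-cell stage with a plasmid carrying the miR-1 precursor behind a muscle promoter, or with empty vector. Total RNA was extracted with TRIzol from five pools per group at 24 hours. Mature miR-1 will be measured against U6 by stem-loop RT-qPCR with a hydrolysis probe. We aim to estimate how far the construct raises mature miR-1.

All RNA will be digested with DNase I before reverse transcription, because co-purified plasmid encoding the precursor can register as miR-1 despite the probe. That signal mostly requires reverse transcription, so negative no-RT wells will not count as clearance.

Since evidence for this interference covers few assays, we will measure it in ours using matched digested and mock-digested aliquots. Taking ΔCt as Ct(miR-1) − Ct(U6), we will estimate inflation as 2^(ΔCt digested − ΔCt mock). Values exceeding one beyond replicate error will indicate interference. Group comparisons will use the digested aliquots.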